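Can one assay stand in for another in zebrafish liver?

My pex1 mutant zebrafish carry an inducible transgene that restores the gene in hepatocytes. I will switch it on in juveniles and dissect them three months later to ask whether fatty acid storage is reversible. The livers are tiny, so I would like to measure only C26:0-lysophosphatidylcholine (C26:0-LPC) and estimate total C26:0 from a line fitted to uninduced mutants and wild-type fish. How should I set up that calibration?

Best answer: Skip the calibration and measure both. Your controls may give a convincing line because both quantities are high in mutants and low in healthy fish. Restoring peroxisomes in the liver alone can break that relationship.

Total C26:0 counts chains released from all lipid classes. The LPC is one minor carrier, governed by phospholipid production, acyl exchange, lysophospholipases, export and perhaps delivery from tissues that are still mutant. It can hold at untreated levels for months while the liver total approaches normal. Your line would then report no reversal in a recovered organ.

1. Combine enough livers to split each homogenate, and prepare several independent batches per group.
2. Hydrolyze one portion for total fatty acids, and extract the other for intact LPC.
3. For each analyte, calculate (uninduced − induced) / (uninduced − wild type), with a confidence interval across batches.
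4. Examine transgene expression and liver histology in siblings.

Let total C26:0 answer your storage question. My expectation of unchanged LPC is borrowed from a single mouse model, and your paired measurements will show whether fish behave similarly.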